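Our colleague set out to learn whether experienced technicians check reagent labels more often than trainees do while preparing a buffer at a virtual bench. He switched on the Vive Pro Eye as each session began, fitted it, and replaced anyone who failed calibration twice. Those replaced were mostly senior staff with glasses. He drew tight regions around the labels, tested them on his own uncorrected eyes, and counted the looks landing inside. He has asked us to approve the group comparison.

The comparison is premature, chiefly because the replaced technicians may have been trackable. Eyeglass frames often sweep the rubber flaps at the headset's base up against its lenses, where they mask the infrared illuminators. The wearer may still see the whole bench. Starting with a cold headset adds the risk of fog. These losses fell mainly on one group, making it less representative.

He should rebook those people and run the headset beforehand, long enough that neither it nor their glasses mist over. Each time it goes on, he should fold the flaps down and verify that the frames have not lifted them. A failed calibration should prompt removal, inspection, and another fitting, followed by the person's own contacts if necessary. These measures usually suffice, but they rest on informal experience, so he should document remaining failures.

Even then, glasses degrade accuracy and precision, and tight regions could make senior staff seem to skip labels they actually read. He should measure error on head-fixed targets covering the label positions and depths, include glasses wearers when sizing the regions, and then recount.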